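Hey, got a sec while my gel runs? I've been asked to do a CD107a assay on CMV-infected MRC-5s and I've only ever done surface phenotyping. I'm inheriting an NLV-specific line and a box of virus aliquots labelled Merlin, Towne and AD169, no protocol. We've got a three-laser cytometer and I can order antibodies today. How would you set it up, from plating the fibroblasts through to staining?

I'd run a five-hour co-culture, starting with AD169. MRC-5s are HLA-A2 positive, so they suit your line. Order CD107a-PE (H4A3), CD8-APC, CD3-FITC, a violet fixable viability dye and monensin.

1. Plate 100,000 fibroblasts per well in 24-well plates.
2. Next day, infect at MOI 3 to 5 for two hours at BSL-2, then replace the medium. Titre unknown stocks first by IE1 staining.
3. Thaw the T cells that day and rest them overnight.
4. At 24 hours, wash the targets and add 200,000 T cells in 300 µL, with CD107a antibody (about 1:50, then titrate). It goes in now because surface exposure is transient.
5. After one hour, add 2 µM monensin and incubate four more.
6. Pipette off the T cells, wash, stain for viability, then CD3/CD8 for 20 minutes cold. Fix in 2% paraformaldehyde.
7. Gate live CD3+ CD8+ singlets, setting CD107a against mock targets.

Include peptide-pulsed targets (1 µM NLV, one hour, washed), PMA/ionomycin and a spare infected well for IE1.

All three strains downregulate class I, so if peptide works but infection doesn't, compare 6, 24 and 48 hours. Towne is another lab strain, while Merlin is better for approximating clinical virus. Clinical-like strains tend to supply less pp65, so Merlin may give little signal even when AD169 works. Some lines do respond to it, so pilot yours with AD169 alongside.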